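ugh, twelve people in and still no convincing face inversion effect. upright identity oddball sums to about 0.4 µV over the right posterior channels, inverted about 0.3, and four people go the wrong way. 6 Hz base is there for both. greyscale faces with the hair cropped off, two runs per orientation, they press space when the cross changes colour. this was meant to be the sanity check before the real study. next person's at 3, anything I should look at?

Check first that face size changes on every image. Without that, the oddball partly reflects pixel changes that survive inversion. Your upright response also looks smallish, though four reversals in twelve is unsurprising with only two runs each.

In order, I'd look at these:

- Image cues may be driving both conditions. Use random sizes from 80 to 120%, match luminance and contrast, and watch a run for oddballs that pop out through their cropped outline.
- The analysis may be losing signal. Crop to whole oddball cycles, average runs before the FFT, and sum baseline-subtracted harmonics through about 8.4 Hz, skipping 6 (assuming a 1.2 Hz oddball). Use P8, PO8 and P10 if you have them. Peaks smeared across bins point to cropping or timing.
- The faces may be too small, which weakens the identity response even when the base is clear. Aim for at least about 7 degrees tall (12 cm at a metre), excluding background.
- The faces may be too alike without hair. If you can barely see upright identity changes, choose more distinct faces.
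- Those four people may just be noisy or sleepy. Check their cross detection and whether their two runs agree.

Before 3, watch one run per orientation and measure face height and viewing distance. If size variation is missing or the faces are well under 7 degrees, fix that and treat today as a new pilot. Otherwise, keep the stimuli and record four runs per orientation, since reanalysis can wait.

If nothing turns up, try uncropped faces or a published oddball stimulus set on three colleagues before booking more people.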